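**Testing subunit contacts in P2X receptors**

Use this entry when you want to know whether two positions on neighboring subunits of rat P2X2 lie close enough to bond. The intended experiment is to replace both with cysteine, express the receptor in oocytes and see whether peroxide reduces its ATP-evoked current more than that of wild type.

1. Include both single mutants. In oocyte-expressed ENaC, one added cysteine can cause excess, DTT-resistant peroxide inhibition, so exceeding wild type doesn't establish bonding. Treat your sites' sensitivity as unknown.
2. Give all four constructs 0.045% peroxide (3 minutes), a wash (1 minute) and fresh 10 mM DTT (2 minutes) to expose irreversible losses.
3. If either single shows excess irreversible loss, repeat in fresh oocytes with copper sulfate, first trying 1 µM for 40 seconds to spare the controls.
4. Score a contact when inhibition needs both cysteines, persists through washing and is relieved by DTT.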